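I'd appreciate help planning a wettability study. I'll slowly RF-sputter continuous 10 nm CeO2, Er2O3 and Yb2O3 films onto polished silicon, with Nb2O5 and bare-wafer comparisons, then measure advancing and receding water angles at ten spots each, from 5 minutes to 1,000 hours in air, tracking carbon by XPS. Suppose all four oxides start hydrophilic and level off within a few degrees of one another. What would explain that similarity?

The 10 nm thickness catches the eye, because all four films share a substrate, and water can feel a substrate through a sufficiently thin coating. That effect fades within a nanometre or two, however. Hydrogen bonding involves the outermost atoms, and the van der Waals energy across a film falls with the square of its thickness. Taking a generous Hamaker constant of 10⁻¹⁹ J, the silicon contributes roughly 0.03 mJ/m² at 10 nm, against water's surface tension of 72 mJ/m². That would shift a mid-range angle by well under a degree. Since your films are continuous, the silicon cannot account for the similarity.

The explanation is adsorption of airborne hydrocarbons. Fresh oxides have polar, readily hydroxylated surfaces, so water spreads on all four. Over hours to weeks they collect organic material from the same air, and the drop increasingly meets that layer in place of the oxide. Similar coverage on similarly smooth films gives similar plateau angles. The fact that Nb2O5 joins the other three shows that no special rare earth electronic structure is needed.

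Your XPS should show carbon rising and levelling off roughly in step with the advancing angle, while receding angles stay lower because water pins on remaining polar patches. Store the samples together and plot angle against carbon coverage, where I would expect the four oxides to fall close to a common curve.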